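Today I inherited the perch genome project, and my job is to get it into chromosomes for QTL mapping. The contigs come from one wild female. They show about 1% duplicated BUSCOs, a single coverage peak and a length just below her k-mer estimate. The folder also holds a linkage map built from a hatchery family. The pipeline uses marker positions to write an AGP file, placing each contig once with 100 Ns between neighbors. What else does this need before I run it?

I would expect false duplicates if a guide assembly carried both haplotypes and the scaffolder could copy its sequence into mine. In that case I would want one checked pseudo-haplotype from one fish. Here the map supplies only positions, each contig is used once, and nothing but Ns is added. Extra alleles have no way in, and the contigs already look nonredundant. I will run the pipeline unchanged, inspect conflicts in marker order, and confirm that non-N length, including unplaced contigs, stays the same. Then I can start QTL mapping.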